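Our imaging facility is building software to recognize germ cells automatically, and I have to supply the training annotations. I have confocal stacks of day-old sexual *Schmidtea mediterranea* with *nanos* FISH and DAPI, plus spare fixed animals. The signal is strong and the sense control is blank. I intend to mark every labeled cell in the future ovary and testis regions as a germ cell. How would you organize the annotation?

Those annotations would teach the software to report about 2.5 times too many female germ cells. Beside the hatchling brain, over half the cells expressing *nanos* lack *piwi-1* and are probably somatic. Their transcript is real, so a sense control cannot flag them.

Stain your spare animals for both genes and confirm that nearby neoblasts show *piwi-1* well. Working plane by plane, annotate double-positive cells as germ cells and give *nanos*-only cells their own class. Testis annotations should barely change. Avoid defining the class by *klf4l*, since only about half of female germ cells express it.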